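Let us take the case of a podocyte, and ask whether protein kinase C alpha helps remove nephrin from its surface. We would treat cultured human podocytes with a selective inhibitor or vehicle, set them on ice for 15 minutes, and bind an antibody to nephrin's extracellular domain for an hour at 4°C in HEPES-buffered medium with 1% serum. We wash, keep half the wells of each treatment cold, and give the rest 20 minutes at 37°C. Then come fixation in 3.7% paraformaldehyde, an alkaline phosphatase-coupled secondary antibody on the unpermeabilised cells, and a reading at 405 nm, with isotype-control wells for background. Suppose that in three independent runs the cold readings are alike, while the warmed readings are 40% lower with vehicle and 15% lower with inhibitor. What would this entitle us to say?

The assay measures prebound antibody that remains accessible, and warmed wells differ from cold ones in more than trafficking. Antibody dissociates faster at 37°C, so neither percentage is a pure measure of nephrin removal. However, an intracellular kinase inhibitor is unlikely to change that off-rate much, and the matching cold readings argue against different starting labelling. A shared fractional loss cancels in the ratio of retained signals, 0.60 to 0.85. Even if dissociation explained the entire 15% fall with inhibitor, vehicle cells would have lost about 29% of the remainder by another route.

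Cell detachment need not cancel, since protein kinase C influences adhesion. To explain the result, though, vehicle wells would have to lose roughly 30% more of their cells than inhibitor wells, specifically upon warming. That is unlikely for adherent podocytes over 20 minutes, and a cell stain after the reading would reveal it.

The route of loss is less certain. Endocytosis and ectodomain shedding would both lower the signal, and faster recycling could preserve it. This limits the mechanistic claim, but the question concerns removal from the surface, which the assay does address.

The result would therefore support the conclusion that protein kinase C alpha activity promotes net removal of antibody-labelled nephrin from the surface of cultured podocytes, given the inhibitor's stated selectivity. Inhibition reduces the loss from 40% to 15% over 20 minutes. Endocytosis is the likeliest route, although naming it would require showing the label inside the cells, for example after acid stripping and permeabilisation.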